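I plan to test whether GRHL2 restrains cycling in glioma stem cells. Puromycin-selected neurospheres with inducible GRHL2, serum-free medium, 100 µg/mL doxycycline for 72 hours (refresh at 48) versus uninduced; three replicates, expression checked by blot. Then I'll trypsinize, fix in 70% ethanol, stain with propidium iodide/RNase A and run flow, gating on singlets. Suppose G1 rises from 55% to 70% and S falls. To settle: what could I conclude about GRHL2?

I want to go through what touches these cells and see what differs between the arms. Puromycin selection and serum-free medium are shared. Trypsin can leave clumps or damage cells, but both arms receive it, and singlet gating deals with most aggregates. Ethanol, RNase and propidium iodide should report DNA content normally. I doubt that any of these would create a 15-point shift.

That leaves doxycycline, which only the induced arm receives, and here the dose stops me. Inducible systems usually need roughly 0.1 to 2 µg/mL, whereas 100 µg/mL is about 200 µM and at least fifty times higher. Doxycycline inhibits mitochondrial ribosomes, with effects on respiration beginning at a few µg/mL and growth inhibition common in the tens. Glioma stem cells often depend heavily on mitochondrial respiration, and serum-free medium offers less protein to bind the drug. Seventy-two hours, with a refresh, gives ample time for respiratory proteins to become depleted.

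Could that be large enough to matter? It would have to move G1 from 55% to 70% while reducing S, which is just the kind and size of change I would expect from metabolic stress at this dose. The blot would confirm that GRHL2 appeared, but it would look the same whether or not GRHL2 caused the shift.

So I could conclude only that high-dose doxycycline plus induction shifts cells towards G0/G1. I could not attribute that to GRHL2, and I would expect cells lacking the transgene to show much or all of the same change. I would titrate to the lowest dose that induces well, probably 0.1 to 1 µg/mL, and run empty-vector cells with and without that dose alongside. A G1 rise specific to the GRHL2 cells, ideally with reduced EdU incorporation, would then support the idea that GRHL2 restrains cycling.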